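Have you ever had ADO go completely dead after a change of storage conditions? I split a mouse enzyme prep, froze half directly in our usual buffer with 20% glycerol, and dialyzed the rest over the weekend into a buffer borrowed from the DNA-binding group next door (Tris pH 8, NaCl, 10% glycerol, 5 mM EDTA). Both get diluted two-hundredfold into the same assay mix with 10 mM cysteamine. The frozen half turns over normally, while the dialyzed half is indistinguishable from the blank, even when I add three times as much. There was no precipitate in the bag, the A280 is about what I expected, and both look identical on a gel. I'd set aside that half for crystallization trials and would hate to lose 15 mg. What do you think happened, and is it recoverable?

The EDTA almost certainly stripped out the iron, and there's a good chance you can recover it. A weekend at 5 mM can leave soluble apoprotein with a normal A280 and gel. Your assay also receives 25 µM EDTA, so add that much to a frozen-enzyme control to check for carryover inhibition.

Try a rescue on about 0.5 mg. Desalt thoroughly into degassed HEPES at pH 7.5 with 150 mM NaCl and 10% glycerol. To 50 to 100 µM protein, add 1 mM ascorbate and one to two equivalents of ferrous ammonium sulfate, freshly dissolved in degassed, slightly acidic water. Leave it on ice for 30 to 60 minutes, anaerobically if possible, since ferrous iron oxidizes quickly in air.

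Desalt again and assay against the frozen half. Include a protein-free mock reconstitution, because free iron oxidizes cysteamine and can mimic recovery. If activity returns, scale up and finish with size exclusion before crystallization.

If it stays low, measure iron content. Low iron calls for another attempt under stricter anaerobic conditions, while full loading suggests oxidized iron or damaged protein. Should that fail, use the frozen half for crystals. Meanwhile, flash-freeze the bulk in aliquots, as the apoprotein may be less stable.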